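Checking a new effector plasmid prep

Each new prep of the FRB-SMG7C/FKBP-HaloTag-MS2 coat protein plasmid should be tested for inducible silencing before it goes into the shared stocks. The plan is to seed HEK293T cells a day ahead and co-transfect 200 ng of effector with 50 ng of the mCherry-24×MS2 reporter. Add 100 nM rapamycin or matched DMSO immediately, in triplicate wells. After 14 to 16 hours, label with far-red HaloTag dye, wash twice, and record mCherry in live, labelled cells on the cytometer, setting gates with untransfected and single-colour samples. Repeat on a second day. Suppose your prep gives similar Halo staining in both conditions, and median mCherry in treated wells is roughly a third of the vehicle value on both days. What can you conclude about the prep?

I expect rapamycin to join FRB-SMG7C to the FKBP-coat protein bound on the reporter, triggering decay. Because it is added at transfection, there is no existing pool of stable mCherry to hide the effect, and a threefold drop by 14 to 16 hours makes sense.

I do have to ask whether rapamycin lowered mCherry simply by inhibiting mTOR. It would need to cut protein output by about two thirds, whereas in HEK293T cells it inhibits translation only partly, by roughly 10 to 30%. The Halo-tagged protein is also made from a co-transfected plasmid over the same hours, so a general repression that large should have lowered its staining too. Similar Halo staining argues against that, and against unequal transfection. A small contribution is possible, but it would leave most of the drop intact.

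I conclude that the prep expresses the effector and gives reproducible rapamycin-inducible silencing of about threefold, so it can go into the shared stocks. Protein fluorescence alone doesn't measure RNA decay, but I don't need that measurement to pass this prep.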